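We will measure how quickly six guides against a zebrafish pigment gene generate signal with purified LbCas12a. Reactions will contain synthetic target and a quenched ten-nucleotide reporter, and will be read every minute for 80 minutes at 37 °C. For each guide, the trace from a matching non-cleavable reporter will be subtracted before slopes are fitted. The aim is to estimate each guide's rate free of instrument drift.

The subtracted reporter will carry locked nucleic acid at all ten positions, which blocks detectable cleavage. Fully 2′-O-methyl or phosphorothioate versions are excluded because activated LbCas12a still cuts them, so subtracting their traces would understate the rates.

As results for these modifications are not uniform across laboratories, we will first record the control and plain DNA for three hours, each with and without target. Acceptance requires that target raise the DNA signal and leave the control at baseline. Slopes will be corrected using only a batch that meets this criterion.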